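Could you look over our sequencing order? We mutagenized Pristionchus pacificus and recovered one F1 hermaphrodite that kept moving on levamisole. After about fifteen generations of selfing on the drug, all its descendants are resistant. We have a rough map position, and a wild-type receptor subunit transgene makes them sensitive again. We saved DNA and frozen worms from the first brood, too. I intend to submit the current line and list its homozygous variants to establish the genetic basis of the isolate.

Please submit the first-brood DNA and the parental strain, and use the current line only for comparison.

Your rescue points to a recessive allele, which would not ordinarily protect a heterozygous F1. The founder may have had another recessive hit affecting the same receptor, a situation called nonallelic noncomplementation. Passaging could then fix the subunit mutation while purging a partner needed for viability or fertility. You would still see true breeding and full rescue.

In the early sample, retain heterozygous as well as homozygous protein-altering and splice variants. Do not demand a read fraction near 50%, and do not discard essential genes or calls that later disappear. Narrow the list with your map, then test every remaining candidate, using edited alleles where RNAi works poorly.

Rebuild the subunit allele in clean animals. Should its heterozygotes resist like the founder, no partner is needed. Should they fail, score plenty of double heterozygotes beside each single at the screening dose. Resistance confined to the doubles supports the interaction. Nobody knows how common this history is, so rely on that comparison, and keep any lethal allele balanced or tracked by genotyping.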